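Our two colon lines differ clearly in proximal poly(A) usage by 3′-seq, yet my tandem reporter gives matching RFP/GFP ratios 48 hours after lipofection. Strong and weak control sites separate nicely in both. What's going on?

My best bet is the transient transfection. A plasmid reporter can make two lines look alike even when they process their own genes differently. Your controls show that it can rank site strengths within a line, but don't validate it for comparing lines. I'd consider these causes, in order:

1. The reporter needs to be in the genome. Chromatin, elongation rate or copy number may matter, but the cause is unknown, so don't count on less plasmid to fix it. Integrate the same reporter with piggyBac, ideally under doxycycline control, making three independent pools per line. Select for about two weeks to clear free plasmid, induce for 48 hours and normalise to each line's control lacking the proximal site. This may not work for every pair of lines, so check the direction against your 3′-seq.

2. The isoforms differ in stability. A miRNA or RNA-binding protein may remove the long form faster in one line, through UTR sequence absent from your construct. Compare isoform ratios in total RNA and RNA from a 15 to 20 minute 4-thiouridine pulse.

3. The site needs its native context. Competition with the distal site, spacing and terminal intron splicing all matter. Try an integrated minigene containing the last intron, the whole UTR and about 500 bases past the distal site.

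4. Fluorescence is hiding a modest RNA difference. Stable proteins accumulate over 48 hours, and translation can differ between lines, especially with an IRES. Measure the reporter isoforms directly in DNase-treated RNA at 24 hours, and confirm the cleavage position by 3′ RACE.

If you have flow data, start by comparing ratios in matched bins of the upstream colour, normalised to each line's controls. A difference confined to dim cells points to plasmid overload, but a match doesn't clear the transient assay. Also check the proximal peak for a downstream genomic A run, and confirm the endogenous difference by qPCR with common and long-specific amplicons.

Then make the pools, and run the 4-thiouridine experiment while they select, with chromatin-associated RNA as a fallback. If the lines match in new RNA, pursue decay. If they already differ but the integrated reporter stays flat, try the larger minigene, then edit the endogenous site if that also stays flat.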